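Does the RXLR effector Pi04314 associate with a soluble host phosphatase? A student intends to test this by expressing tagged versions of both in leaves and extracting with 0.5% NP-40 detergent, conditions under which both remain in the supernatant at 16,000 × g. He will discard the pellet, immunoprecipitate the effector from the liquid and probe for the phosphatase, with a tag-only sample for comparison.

1. When does discarding a pellet weaken recovery of this effector?

It does so during vesicle capture from infected Nicotiana benthamiana, where Pi04314 co-purifies with clathrin or Ara6 largely from the 30,000 × g pellet and only faintly from the ensuing 100,000 × g pellet.

2. Does that concern apply to this student?

It does not. His two proteins are in the cleared detergent lysate, and his question does not depend on intact compartments.

3. How should he proceed?

He should discard the pellet and immunoprecipitate from the supernatant as intended.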